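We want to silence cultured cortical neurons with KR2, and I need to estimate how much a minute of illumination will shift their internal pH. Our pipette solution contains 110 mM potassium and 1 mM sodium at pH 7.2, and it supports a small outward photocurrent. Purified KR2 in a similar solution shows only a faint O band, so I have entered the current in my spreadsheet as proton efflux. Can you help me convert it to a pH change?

The conversion needs the proton share of the current, which could be close to zero. Potassium is a weak KR2 substrate, and your solution has enough to explain both a small current and a faint band. Weak O is also no evidence for protons. At low sodium, alkaline pH can bring O back with little change in current kinetics, possibly because sodium-free O looks like the dark state and is hidden in difference spectra.

Start with the decisive control. Keep the 1 mM sodium and exchange all the potassium for N-methyl-D-glucamine (NMG), which is not pumped. Take spectra in this buffer, your original one and a 110 mM sodium reference, all matched in pH and ionic strength. Whatever your original buffer adds above NMG is attributable to potassium. Reports from different groups conflict, so confirm this with a potassium concentration series at unchanged sodium.

Next, use the three solutions in whole-cell voltage clamp pipettes, since the cytoplasm feeds the pump. If the responses approach the noise, flank KR2 with trafficking signals. Describe each light-off decay by two exponentials with amplitudes A₁ and A₂, and compute τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). A larger plateau and shorter τ in potassium than in NMG support potassium transport.

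Then test protons directly with low-sodium NMG pipettes spanning pH 6 to 9, and run an established proton pump for comparison. Expect KR2's plateau to stay level, although this cannot exclude extremely high proton affinity. An acidic bath is a poor substitute, because reduced current without slowing may mean inactivation.

Finally, compare spectra and flash-evoked currents at identical sodium and pH, counting each decay component by its charge, Aτ.

Only current that you can assign to protons belongs in ΔpH ≈ I × t/(F × V × β), where t is illumination time, F is Faraday's constant, V is cell volume and β is buffering capacity. Using the whole current gives only an upper bound on the direct effect.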